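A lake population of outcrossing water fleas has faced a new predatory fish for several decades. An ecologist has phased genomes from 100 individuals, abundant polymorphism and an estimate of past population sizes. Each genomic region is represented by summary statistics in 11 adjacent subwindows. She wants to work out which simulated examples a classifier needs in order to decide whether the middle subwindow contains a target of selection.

A hard sweep at frequency p leaves one haplotype on a fraction p of chromosomes, so relative diversity is approximately 1 − p². Recombination leaves similar mixtures beside completed sweeps. This plausibly explains why fixation-trained classifiers usually label centered partial hard sweeps linked, and seldom soft.

Training must therefore contrast these cases. Extend the standard five classes with partial hard and partial soft sweeps, each either central or flanking, drawing p uniformly from 0.20 to 0.99. Most partial hard sweeps become recoverable, with little loss elsewhere. Evidence across labs conflicts, so verify this against five classes using held-out simulations.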